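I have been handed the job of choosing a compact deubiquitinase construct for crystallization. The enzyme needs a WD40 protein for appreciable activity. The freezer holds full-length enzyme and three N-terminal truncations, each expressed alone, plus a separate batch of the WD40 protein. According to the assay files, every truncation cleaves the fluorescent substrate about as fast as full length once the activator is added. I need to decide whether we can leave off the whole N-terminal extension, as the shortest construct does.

My first thought is whether making the proteins apart could have distorted the answer. That matters when a shortened enzyme needs its partner's protection from the moment it is synthesized. It can then stay inactive after mixing, despite binding, and I would have to co-express it before calling the deleted region essential.

Here nothing has lost activity. Even the shortest construct works after mixing, so there is no failure for co-expression to rescue. I will carry on with the stocks we have.

I will recheck their concentrations, then titrate the activator into equal amounts of full-length and shortest enzyme until the rates stop rising. Wells with activator alone and with a catalytically dead enzyme will cover contamination. At saturating activator, I will vary the substrate and compare initial rates per enzyme. If those agree, I will mix a larger batch, gel filter it and take the complex peak into crystallization screens.

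I will record the extension as dispensable for cleaving this substrate in vitro. It could still have a job in cells.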